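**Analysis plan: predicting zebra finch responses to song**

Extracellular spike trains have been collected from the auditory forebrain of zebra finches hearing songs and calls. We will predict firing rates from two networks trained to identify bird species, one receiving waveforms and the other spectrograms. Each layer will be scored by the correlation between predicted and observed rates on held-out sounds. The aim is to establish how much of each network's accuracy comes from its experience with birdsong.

A common control is to shuffle each layer's trained weights, but this can overstate what training adds. Default initialization usually gives small, full-rank matrices that transmit most input information. Larger trained weights, once shuffled, can lose it, and the resulting drop is then attributed to learning. We will therefore proceed as follows.

1. We will instantiate both architectures with their default initialization, using five seeds each. No trained weights or normalization statistics will be loaded, and fixed preprocessing will be unchanged. The estimate depends most on this step.

2. We will fit each network's own input to the firing rates, using the regression and lags applied to its layers.

3. We will select a spectrogram baseline on validation sounds. Candidates will include a cochleagram and a log-mel spectrogram, since uncompressed amplitudes set too low a bar.

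4. We will confirm that early untrained layers score near their own input regression. A large deficit will prompt inspection for saturated or silent units. An untrained network fed waveforms or a poorer spectrogram may trail the best baseline without being faulty.

5. We will report trained minus mean re-initialized score, together with the baseline. We expect a much larger benefit for the waveform network, whose training probably includes learning something like a spectrogram.

6. Any shuffled result will be decomposed as trained − shuffled = (trained − re-initialized) + (re-initialized − shuffled). Only the first term will be called a training benefit. The second reflects the choice of control, and if it is near zero, that choice leaves our conclusion unchanged.

Support for these expectations comes from speech networks and monkey cortex, and direct evidence about shuffling is narrow. Saturation remains a proposed cause. Because the penalty depends on the stimuli and may vary with activation functions and normalization, we will measure it separately for songs and calls in each network.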